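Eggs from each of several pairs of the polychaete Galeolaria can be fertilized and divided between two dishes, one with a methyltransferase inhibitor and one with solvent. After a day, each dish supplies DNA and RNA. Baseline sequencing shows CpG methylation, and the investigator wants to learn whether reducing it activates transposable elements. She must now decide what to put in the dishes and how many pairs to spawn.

Pilot several drugs together, including GSK-3484862 at about 5 µM and zebularine at 10–100 µM, and let the measured loss determine replication.

The reason starts with mechanism. Cytidine analogs enter DNA and trap methyltransferases, so they can injure embryos while removing little methylation. Mammalian potency cannot predict that balance. In Owenia, decitabine and 5-azacytidine derail development, while zebularine yields a loss of a few percent. Nematostella tolerates none of them, yet develops normally with most methylation removed by the non-nucleoside GSK-3484862, which remains unproven in annelids.

Since appearance cannot reveal the loss, run shallow enzymatic methyl sequencing with conversion controls on three or more crosses. Divide methylated CpG calls by all CpG calls, and subtract treated from control within each cross.

If these differences have mean d and standard deviation s, their standard error across n crosses is s/√n. Reaching 80% power at two-sided 5% significance takes about 2.8 standard errors. Rearranging and adding a small-sample allowance gives n ≈ 8(s/d)² + 2.

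Apply this to the lowest reproducibly demethylating dose that preserves gastrulation and body plan.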